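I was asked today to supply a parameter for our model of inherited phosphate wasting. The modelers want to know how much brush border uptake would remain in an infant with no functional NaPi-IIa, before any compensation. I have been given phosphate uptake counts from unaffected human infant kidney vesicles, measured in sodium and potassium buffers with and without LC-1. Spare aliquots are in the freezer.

I need a condition that mimics losing NaPi-IIa alone. Does LC-1 provide one? It was published against that target, but it also inhibits NaPi-IIb and NaPi-IIc, which these children would retain. Those carry around 20–40% of human vesicle uptake, so the existing counts would exaggerate the loss by that many points. Agreement with mouse data would be no reassurance, since mice barely use them.

So I will thaw the spares and run vehicle, selective BAY-767 and LC-1 side by side, after titrating both drugs. Taking ten-second uptake in sodium minus that in potassium gives me V, S and P, respectively.

The modelers' parameter is S/V. I should also split it into (S − P)/V for NaPi-IIb/c and P/V for non-SLC34 transport, in case they later let those compensate differently.

If BAY-767 has not plateaued by its 100 µM solubility limit, my surviving fraction may be too high. If it touches NaPi-IIb/c, the fraction will be too low. I will send individual donor values and explain that vesicles from a few kidneys do not measure reabsorption in a living child.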